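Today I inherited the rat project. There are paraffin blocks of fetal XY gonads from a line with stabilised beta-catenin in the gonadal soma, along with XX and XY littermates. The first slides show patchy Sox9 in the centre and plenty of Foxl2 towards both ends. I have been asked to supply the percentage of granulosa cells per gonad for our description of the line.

My instinct is to count Foxl2 without Sox9, but what else looks like that? In XY Znrf3 mutant mice, supporting-like cells expand and become Foxl2-positive. They seem to reach the poles, so cropping out rete and interstitium wouldn't save me. I don't know that rats do this, which means I need to look.

I'll combine Pax8 with Foxl2, Sox9 and Nr5a1. Mesonephric tubules will tell me whether the antibody works in rat. My cutoff must come from negative-control background, though, because the cells likeliest to fool me have abundant Foxl2 and barely any Pax8.

I'll tally each pole, the centre and the mesonephric border, listing Foxl2/Pax8 cells separately. Foxl2 cells lacking Pax8 and Sox9 become my candidates. Then I'll give 100 × candidates / gonadal somatic cells beside the figure for all Foxl2-positive, Sox9-negative cells.

Is the smaller number a minimum? No, precursors and faint cells could still slip in. With an unvalidated panel and no clean marker, I'll write "provisional" until we cluster single-cell transcriptomes from individual gonads with matched XX and XY controls.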